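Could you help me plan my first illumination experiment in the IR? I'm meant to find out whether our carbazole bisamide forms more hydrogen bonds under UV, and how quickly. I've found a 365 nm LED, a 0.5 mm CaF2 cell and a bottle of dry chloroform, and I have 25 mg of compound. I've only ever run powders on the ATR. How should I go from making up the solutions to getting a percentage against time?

I'd follow the free N–H band in transmission, illuminating the cell in place. Start with 1 mL at 5 mM, which takes 3 mg if your molecular weight is 600. Use a foil-wrapped glass vial and allow about 0.2 mL per fill. Check that the chloroform is stabilised with amylene, because ethanol competes for hydrogen bonds, and handle it in the hood.

Fit the transmission holder, purge if available, and take an empty-beam background at 4 cm⁻¹ resolution with 16 scans. Practise filling through the lower port with a glass syringe until you get no bubbles. Plug the cell and record solvent, then sample, and subtract. Expect free N–H around 3400 to 3450 cm⁻¹ and bonded N–H around 3250 to 3350. Try 10 mM if the signal is weak, or dilute if it's mostly bonded already.

Clamp the LED at an angle so it lights the whole window without blocking the beam, note its distance and power, and wear UV glasses. Record five minutes in the dark, then every 30 seconds for 20 minutes with the light on, then 20 minutes with it off. Adjust the timing after this trial. If the LED won't fit, use timed exposures outside.

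Integrate the free band with fixed limits and baseline. The percentage of initially free N–H lost is 100 × (1 − A/A₀), where A₀ is the mean dark area. Plot that against exposure time and report the time to half the plateau, using three fresh fills.

Call it extra hydrogen bonding only if the bonded band grows while the alkyl C–H bands stay steady. Run an unlit sample and an illuminated solvent blank to catch leaks and heating. Carbazoles can react with chloroform under UV, so compare UV-visible spectra before and after. Take the first before anything else, as many carbazoles barely absorb at 365 nm and you may need a shorter wavelength.

If new red or near infrared absorption appears, suspect radical cations and report your percentage as an upper bound on extra bonding, since the curve may be tracking oxidation. In triarylamine amides, even slight oxidation can drain free N–H and give a broad band near 3200 cm⁻¹ that mimics bonding. Your carbazole may differ, so check any new band against a concentrated dark sample.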